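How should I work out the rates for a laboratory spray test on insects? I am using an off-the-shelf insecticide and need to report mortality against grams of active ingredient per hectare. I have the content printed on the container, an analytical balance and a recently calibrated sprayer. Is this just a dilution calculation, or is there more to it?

The calculation needs one input you don't yet have, which is the measured content of your container. Products can run from about a quarter under the label to nearly 40% over, although most are closer. Weighing and calibration cannot reveal this, and every dose inherits the error. That range rests on limited evidence, so check your own pack instead of borrowing a correction.

Have three representative portions analysed by validated gas or liquid chromatography against a certified standard, checking recovery and agreement. Then use product mass (g) = 1000 × R × V ÷ (D × C), where R is the target rate (g/ha), V the batch volume (L), D the deposit (L/ha) and C the measured content (g/kg).

Analyse a sample of each stirred solution, taken at loading. Promptly weigh sprayed discs before, during and after the series, taking 1 µL/cm² as 100 L/ha. Your reported rate is measured concentration (g/L) multiplied by measured deposit (L/ha).

If analysis is impossible, request the lot's certificate of analysis, call your rates nominal and add a higher rate to cover a shortfall.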